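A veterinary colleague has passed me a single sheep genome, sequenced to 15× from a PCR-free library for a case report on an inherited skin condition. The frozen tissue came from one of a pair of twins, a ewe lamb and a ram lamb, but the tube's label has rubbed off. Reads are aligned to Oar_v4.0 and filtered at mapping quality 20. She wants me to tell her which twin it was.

Read counts reflect both chromosome copies and how well reads map, and on this assembly X comes out low: roughly three quarters of autosomal coverage in ewes and two fifths in rams. Even at 15×, a normal female would probably miss the human 0.80 cutoff. One genome cannot form clusters, so I'll borrow the provisional sheep boundaries. I'll average the 26 length-normalised X-to-autosome ratios and attach ±1.96 × SD/√26. A lower bound above 0.65 indicates the sister, and an upper bound below 0.50 indicates the brother. Identically processed known-sex sheep can confirm this.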